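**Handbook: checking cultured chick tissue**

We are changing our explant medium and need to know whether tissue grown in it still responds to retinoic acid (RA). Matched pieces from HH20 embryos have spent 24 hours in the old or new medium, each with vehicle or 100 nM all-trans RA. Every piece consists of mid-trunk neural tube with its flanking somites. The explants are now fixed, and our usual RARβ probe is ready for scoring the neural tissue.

The signal in this assay arises when RA activates its receptors, RARβ transcripts accumulate, and a bound antisense probe is detected as coloured precipitate. In the late chick tailbud, RARβ stays weak despite signalling, so Crabp2 is needed there. These explants contain trunk neural tube, where RARβ reports well, so follow the usual procedure.

1. Hybridise all four groups with one batch of RARβ probe, so that probe quality cannot explain a difference. Reserve a few pieces for a sense control to show background.
2. Start and stop colour development together, because longer development mimics stronger expression. Stop before the colour saturates.
3. Section transversely and score only the neural tube, since varying amounts of somite tissue can distort a whole-mount impression.
4. Grade coded slides as absent, weak or strong, so that expectations do not affect the scores.
5. Compare RA with vehicle within each medium. A similar increase in both supports preserved responsiveness. Expect some vehicle staining, because somites supply RA.
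6. Record the outcome qualitatively, because colour does not measure RA concentration.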